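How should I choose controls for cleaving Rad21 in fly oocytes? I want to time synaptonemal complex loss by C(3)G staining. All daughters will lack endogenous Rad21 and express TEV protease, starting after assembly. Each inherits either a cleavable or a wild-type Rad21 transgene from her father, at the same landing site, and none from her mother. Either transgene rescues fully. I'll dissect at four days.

Most people would worry about confusing failed assembly with failed maintenance, but your protease arrives after the complex is built.

The obvious controls are induced sisters, and a control exposed to the treatment can share its effect and so conceal it. That requires something for the treatment to act on. In cleavable/+ females, cutting the incorporated subunits can destabilise the complex despite the wild-type allele. Reports are mixed, so people using that genotype should score it as a partial-loss group and check it against uninduced siblings.

Your cross, however, gives each daughter just one transgene. Sisters with wild-type Rad21 have no cleavable Rad21 at all, and so meet the requirement that a negative control lose no target protein. Use those induced sisters, score about 30 ovarioles per genotype, and compare disassembly stages by Mann-Whitney test.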